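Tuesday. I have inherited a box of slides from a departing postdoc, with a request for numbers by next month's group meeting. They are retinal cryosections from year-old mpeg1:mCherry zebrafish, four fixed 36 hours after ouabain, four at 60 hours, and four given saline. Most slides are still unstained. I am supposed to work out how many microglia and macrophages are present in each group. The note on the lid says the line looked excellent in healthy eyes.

Healthy eyes tell me little here. Both injury times fall in the window when many apparent macrophages show no mCherry, so tallying red cells would shortchange precisely my lesioned groups. Demanding two markers would lose the same cells. I'll order anti-L-plastin and count every stained cell with an intact nucleus, red or not, per 100 µm of retina. Since that antibody sees other leukocytes, I need neighbouring slides from each group for Mpx and H&E. If neutrophils are scarce and the cells mostly look like macrophages, I can report the total as approximately microglia plus macrophages.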